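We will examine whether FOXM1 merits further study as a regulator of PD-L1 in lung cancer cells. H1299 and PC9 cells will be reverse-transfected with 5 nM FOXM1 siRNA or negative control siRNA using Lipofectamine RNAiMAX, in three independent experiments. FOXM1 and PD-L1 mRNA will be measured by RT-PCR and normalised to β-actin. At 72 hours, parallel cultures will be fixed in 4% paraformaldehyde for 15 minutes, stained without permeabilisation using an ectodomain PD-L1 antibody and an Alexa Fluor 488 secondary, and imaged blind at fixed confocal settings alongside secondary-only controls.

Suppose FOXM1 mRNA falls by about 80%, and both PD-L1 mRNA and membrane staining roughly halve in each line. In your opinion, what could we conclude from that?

An siRNA directs cleavage of its target transcript, and 72 hours usually allows both the protein and its downstream products to decline. An ectodomain antibody applied without detergent mainly reports PD-L1 at the cell surface, so the staining and RT-PCR give separate readings of the same response.

Paraformaldehyde can make membranes slightly leaky, which might let the antibody reach internal PD-L1. To explain this result, however, that leak would have to supply much of the apparent membrane signal and be far greater in control cells. Both groups are fixed identically, confocal imaging separates the cell edge from most internal staining, and an antibody artefact could not halve the mRNA.

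You could conclude that FOXM1 siRNA lowers PD-L1 transcript and surface protein in two lung cancer lines, consistent with FOXM1 supporting PD-L1 expression. A twofold fall across three experiments is a good reason to study it further. Rescue with siRNA-resistant FOXM1 and promoter ChIP would be natural next steps towards establishing specificity and whether the regulation is direct.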